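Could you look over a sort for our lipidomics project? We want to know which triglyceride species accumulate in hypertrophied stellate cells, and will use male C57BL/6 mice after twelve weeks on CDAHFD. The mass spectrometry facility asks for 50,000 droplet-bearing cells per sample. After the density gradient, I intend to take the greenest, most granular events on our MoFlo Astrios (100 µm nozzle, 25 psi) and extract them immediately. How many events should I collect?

Move the gate before fixing the number. The most granular events mostly yield opaque cells with diffuse fluorescence and no discrete droplets. Expect only about a quarter to be intact, compared with about half at medium side scatter. The opaque cells are probably dead or damaged, and because they are also bright green, a purity check will pass them into your extract.

Digest, run the gradient and sort within one day. Plot green singlets against side scatter, preferably on a linear axis, which appears to separate the bright population better. Sort a little from the medium and high bands. Score those samples and an unsorted aliquot by phase contrast with trypan blue, and count the cells actually delivered.

Then divide 50,000 by both the cells recovered per event and the intact fraction. With 0.6 and 0.55, that is about 150,000 events, but use your own values because preparations differ widely. Record the opaque share, as it will still contribute lipid.

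If the medium band is clearly more intact, extract that band. Otherwise, take all the bright cells.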